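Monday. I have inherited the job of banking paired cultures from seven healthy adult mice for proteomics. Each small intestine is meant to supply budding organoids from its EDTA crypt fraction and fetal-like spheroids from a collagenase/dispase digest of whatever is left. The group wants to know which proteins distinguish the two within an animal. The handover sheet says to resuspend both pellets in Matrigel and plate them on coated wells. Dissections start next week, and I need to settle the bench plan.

The crypts will be fine, but I doubt the digest will. Embedded straight away, it works for roughly a third of mice, leaving me two or three pairs. Do the coated wells rescue it? No, because cells already held in gel never get to settle and spread on that coat. I need them in liquid first.

So I will set 150–200 µL Matrigel per well of a 24-well plate, add the washed digest in 250 µL EGF/Noggin/R-spondin medium, and give it a full hour in the incubator. Only then do I take off the liquid and cover with 100–150 µL gel. When that is firm, I add 500 µL of the same medium with 10 µM Y-27632, changing to basal medium two days later. Plain domes will do from the first passage.

That should give me most or all pairs. It is one lab's finding, so I will plate the first digest both ways. If a mouse fails, I check attachment before requesting another. I must also confirm that the cysts persist without mesenchyme or growth factors before banking.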